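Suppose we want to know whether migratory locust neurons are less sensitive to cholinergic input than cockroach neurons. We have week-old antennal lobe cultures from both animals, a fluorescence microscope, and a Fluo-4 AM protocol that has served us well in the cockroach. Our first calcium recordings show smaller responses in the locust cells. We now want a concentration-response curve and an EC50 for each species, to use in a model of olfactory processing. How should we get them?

Before fitting anything, we must show that the locust cells have working dye in their cytosol. In culture, these neurons quickly pack several common AM ester dyes into compartments and expel them. Trapped dye glows without following cytosolic calcium, and dye loss shrinks later responses. If we apply concentrations in ascending order, the top of our curve may flatten, giving a false EC50. Drift correction cannot bring that signal back.

So begin with Cal-520 AM. Wash for 10 minutes in L15 with 10 mM HEPES at pH 7.3, then load with 8 µM dye in that medium for 90 minutes at 30 °C.

The evidence against other dyes is qualitative and comes from one laboratory, so pilot your Fluo-4 alongside it for a whole session. You want an even, steady glow. Spots suggest trapping, and dimming in fields you have kept dark suggests loss.

Now comes the essential check. Give 5 µM calcimycin early to some dishes and late to others. This ionophore admits calcium without any receptor, so a feeble response implicates the dye. If only the late response is feeble, shorten the session or change the loading. Validate the same indicator in the cockroach too. Should bulk loading keep failing, inject the dye.

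For the recordings, perfuse continuously and use dim 475 nm light, with 500 ms exposures every 2 seconds and 4 × 4 binning. Collect 10 minutes of baseline to catch spontaneous transients. Use carbachol, since most cultured locust neurons carry surface acetylcholinesterase. Start at 10 µM for 1 minute with 9 minutes of washout, and confirm that repeats match and return to baseline before varying the concentration. Finish every recording with calcimycin.

Subtract background and compute ΔF/F = (F − F₀)/F₀, with F₀ the pretreatment baseline. Each response is then 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Inspect cells above about 110% for damage. Now you can fit your curves.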